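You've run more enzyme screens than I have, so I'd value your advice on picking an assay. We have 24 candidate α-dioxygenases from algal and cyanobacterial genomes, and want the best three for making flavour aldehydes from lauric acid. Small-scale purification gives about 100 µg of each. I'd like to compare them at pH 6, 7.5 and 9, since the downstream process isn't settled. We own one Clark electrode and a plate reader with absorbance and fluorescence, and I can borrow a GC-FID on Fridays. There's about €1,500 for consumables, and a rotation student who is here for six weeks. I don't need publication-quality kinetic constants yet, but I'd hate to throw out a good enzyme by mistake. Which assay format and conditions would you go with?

I'd run an endpoint aldehyde assay with Purpald on the plate reader, then rank the leaders by GC. That measures product accumulation, fits your budget and avoids putting 72 conditions through one electrode.

- Use 200 µL reactions containing 1 mM lauric acid, 0.1% Triton X-100, 2% DMSO and 2 µg enzyme, shaken at 25 °C in capped 2 mL glass vials to retain the undecanal.
- Use 0.1 M acetate at pH 6 (it buffers weakly, so check the final pH) and Tris-HCl at 7.5 and 9. Avoid phosphate, PIPES, HEPES, MOPS and universal mixtures, which inhibit some α-dioxygenases and could skew your ranking.
- Run duplicates for 15 minutes and two hours, to distinguish speed from staying power. This takes 24 µg of each enzyme.
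- Develop samples with an equal volume of fresh Purpald (5 mg/mL in 1 M NaOH), shake uncovered for 30 minutes and read at 550 nm. Include undecanal standards in each buffer, a known active enzyme, and blanks lacking enzyme or substrate.

Tris can react with aldehydes, so incubate the standards alongside the samples. If recovery is poor at pH 9, try borate, first comparing rates against Tris on the electrode.

Spend week one validating against GC, two weeks screening, and the rest comparing the best eight by GC at 5 mM substrate with an internal standard. If Purpald proves noisy, single GC endpoints for all 72 conditions would take two or three Fridays.

Before rejecting anything, retest it with fivefold more enzyme after preincubation with equimolar hemin, alongside a hemin-only blank. Poor heme loading can easily hide a good candidate.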